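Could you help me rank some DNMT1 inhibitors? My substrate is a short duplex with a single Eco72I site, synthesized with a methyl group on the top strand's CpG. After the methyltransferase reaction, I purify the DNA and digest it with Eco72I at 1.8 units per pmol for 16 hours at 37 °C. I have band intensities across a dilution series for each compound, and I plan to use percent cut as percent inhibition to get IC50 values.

Fix the scale before fitting, because complete inhibition will probably give only about 50% cutting. Your starting substrate is hemimethylated, which partly protects it from Eco72I. The concentration you would call the IC50 could therefore be one that stops DNMT1 altogether.

1. Prepare your duplex in all four states: unmethylated, methylated on either single strand, and methylated on both. Take them through mock reactions and the same cleanup.
2. Digest them with every series. Require complete cleavage without methylation and almost none with both strands methylated. Expect partial cleavage of both intermediate forms.
3. Call the cut fraction of the top-methylated control h. Measure it each time, since one half is a rough guide that may shift with flanks, dose and time.
4. Your samples should contain no unmethylated duplex, so a cut fraction C means that C/h remains hemimethylated. Conversion is P = 1 − C/h. For example, C = 0.4 with h = 0.5 means 20% conversion, although 60% survives.
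5. Calculate inhibition as 1 − P/P₀, where P₀ is conversion with solvent alone, and fit that against concentration.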